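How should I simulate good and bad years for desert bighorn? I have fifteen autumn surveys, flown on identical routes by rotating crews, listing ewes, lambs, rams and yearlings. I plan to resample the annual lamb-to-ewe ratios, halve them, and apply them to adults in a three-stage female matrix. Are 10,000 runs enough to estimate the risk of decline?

Best answer: Simulation noise is negligible with that many runs. However, you're resampling a ratio whose denominator rests on each crew's judgement. Where a category admits a shifting number of impostors, their effect passes for natural variation, and repetition preserves it.

Crews probably log differing, unknown fractions of male and female yearlings as ewes, whatever the yearling column shows. Your draws would be too low on average and would partly reflect who was flying, and the low mean would exaggerate the risk.

Resample R = lambs / (ewes + all yearlings) instead. With lamb, yearling and adult survivals SL, SY and SA, and R drawn for the coming autumn, make the top row:

[2 × 0.5 × R × SL, 0.5 × R × SY, 0.5 × R × SA]

The 2 accounts for yearling males in the denominator, assuming one per yearling female, and doesn't mean that youngsters breed. Put it in the lamb column, because those animals will be the yearlings at that survey.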